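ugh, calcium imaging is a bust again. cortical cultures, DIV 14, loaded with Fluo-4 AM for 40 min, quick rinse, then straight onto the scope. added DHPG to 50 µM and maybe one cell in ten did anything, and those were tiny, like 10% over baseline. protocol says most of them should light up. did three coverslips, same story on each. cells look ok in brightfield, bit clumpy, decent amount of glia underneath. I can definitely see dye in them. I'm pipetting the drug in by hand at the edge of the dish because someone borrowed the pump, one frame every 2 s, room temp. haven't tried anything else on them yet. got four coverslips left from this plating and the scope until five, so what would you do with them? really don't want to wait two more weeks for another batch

I'd spend one coverslip on better loading and delivery, ending with a positive control, before touching the other three. My best bet is that DHPG added at the edge arrives too slowly, so the receptors desensitize without giving a sharp peak. Going straight to the scope also leaves some dye uncleaved, so visible cells may still respond poorly.

- Load with 2 to 4 µM Fluo-4 AM and 0.02% Pluronic for 30 minutes, wash three times, and leave for 20 to 30 minutes in the dark. Use HEPES saline with 2 mM calcium, and stagger the coverslips to save time.
- Make fresh DHPG or thaw a recent aliquot, since it oxidizes. Discard anything discolored, and remember that the racemic form is only half active isomer.
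- Image at 2 Hz with dim light, at 32 to 35 °C if you can. After a minute of baseline, add an equal volume of saline as a control. Remove that volume, then add an equal volume of 200 µM DHPG near the field, for 100 µM final.
- Wash, wait five minutes, and add KCl to 50 mM. Healthy neurons should brighten within seconds, often doubling or more.

If DHPG now works, repeat on the other three. If only KCl works, suspect the drug or poorly filled calcium stores. On coverslip two, give 20 to 25 mM KCl for 30 seconds to fill the stores, wash, and add DHPG, ideally borrowed from another lab, two or three minutes later.

If KCl fails too, try 5 µM ionomycin. A big rise means the dye works and the neurons are suspect. Little change points to bad dye or cells already saturated with calcium, so load the next coverslip from a fresh vial at half the concentration.

Subtract background before calculating ΔF/F, and recheck this morning's files that way, because that 10% may be an underestimate. If two coverslips fail, leave the last two in the incubator. They'll be usable for several more days while you replace reagents.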